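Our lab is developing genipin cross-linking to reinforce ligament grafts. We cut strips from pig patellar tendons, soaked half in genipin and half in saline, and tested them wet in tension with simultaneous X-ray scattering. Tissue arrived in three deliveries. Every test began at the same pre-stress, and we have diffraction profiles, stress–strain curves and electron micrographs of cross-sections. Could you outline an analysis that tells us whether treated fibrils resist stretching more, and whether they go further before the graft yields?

The decision that matters most is whether both groups start from the same D-period. Fibril strain is normally (D − D₀)/D₀, where D₀ is each strip's period at pre-stress, but cross-linking may move D₀. In rat tendon, concentrated methylglyoxal can cut it by 1–2 nm, a large share of the whole native extension to yield. Fibrils that merely begin shorter then register extra strain. The evidence is sparse and concerns another reagent, so measure what genipin does.

1. Estimate the group difference in D₀ and weigh it against how far D rises to yield in your saline strips. A negligible difference means you can compare strains as usual.

2. With a meaningful difference, work from each strip's curve of stress against absolute D. Subtracting its own D₀ would bring the offset back, and using the saline D₀ throughout could make loaded fibrils appear compressed.

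3. Read D at tissue yield, applying a 0.2% strain offset to every test. Examine those diffraction peaks for broadening or splitting. If loaded and relaxing populations have separated, fit a Gaussian to each, because a single D describes neither.

4. Break the genipin-minus-saline difference into Δextension = ΔD_yield − ΔD₀, giving a confidence interval for each term. Only a convincingly positive ΔD_yield shows that treated fibrils attain a longer period. List percentage strain alongside as extension from the mounted state.

5. Measure fibril area fraction on your micrographs. If the matrix bears little load, divide tissue stress by that fraction to obtain fibril stress. The steepest slope of its smoothed curve against D is your stiffness, in MPa/nm. Modulus is that value times D₀, so it depends slightly on the baseline.

6. Treat delivery as a factor in the statistics, because batches can differ substantially in stress.

Finally, turn the mean yield strains back into periods using D = D₀(1 + strain). Similar answers suggest that any strain difference comes mainly from the starting point, although they do not establish that the molecules are equally strained.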